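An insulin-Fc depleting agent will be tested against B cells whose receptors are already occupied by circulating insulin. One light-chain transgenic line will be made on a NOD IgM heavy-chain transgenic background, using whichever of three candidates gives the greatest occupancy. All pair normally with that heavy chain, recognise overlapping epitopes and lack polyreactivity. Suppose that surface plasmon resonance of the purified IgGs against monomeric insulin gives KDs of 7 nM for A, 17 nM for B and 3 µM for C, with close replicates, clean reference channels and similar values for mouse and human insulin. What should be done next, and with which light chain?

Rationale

Occupancy depends on affinity relative to free insulin, which circulates at roughly 0.1 to 1 nM in mice. At those concentrations, simple equilibrium gives about 1 to 13 percent for A, 0.6 to 6 percent for B and at most 0.03 percent for C. Neither stronger binder approaches saturation, so A's advantage would be about twofold. Circulating insulin is monomeric, which means that avidity cannot rescue C.

Species mismatch, poor pairing and nonspecific binding are addressed by the stated results. Insulin carried over from culture medium could block some purified antibody, but with IgG on the chip this would mainly reduce binding capacity rather than shift the fitted affinity. The measurements can reasonably be accepted as descriptions of soluble IgG.

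The mouse, however, will display membrane IgM at body temperature. Identical variable regions usually preserve broad affinity rankings, but a different constant domain, the membrane setting and warming from the usual instrument temperature can affect two antibodies unequally. Such effects are very unlikely to close a gap of several hundredfold, yet could erase one of 2.4-fold. Close replicates say nothing about that transfer.

Developing B cells also respond to the insulin they bind. Stronger self-recognition can lower surface IgM or provoke replacement of the light chain by an endogenous one, even with the imperfect tolerance of NOD mice. A could therefore be the better antibody while yielding fewer insulin-loaded cells. This is only a risk, but it bears directly on the selection criterion, and just one line will be made.

The next step is to express A and B in heavy-chain transgenic NOD marrow and compare them in a small set of chimeras, measuring endogenous insulin per surface IgM on freshly isolated, cold-handled B cells with a noncompeting anti-insulin antibody. C is dropped with confidence. A is the moderate favourite and becomes the line unless B shows clearly greater occupancy in that comparison.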